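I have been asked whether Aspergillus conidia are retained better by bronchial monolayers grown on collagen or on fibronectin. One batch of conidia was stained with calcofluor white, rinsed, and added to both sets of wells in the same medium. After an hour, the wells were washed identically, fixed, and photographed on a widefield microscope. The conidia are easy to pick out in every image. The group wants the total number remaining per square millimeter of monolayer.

Calcofluor and epithelial cells together make me pause. Trouble arises when the dye is added after coculture and dim conidia are called internal. Conidia lying on epithelial cells can stain weakly without ever entering them, so a threshold taken from cell-free conidia exaggerates uptake. For an uptake question, I would need confocal z-stacks and a host membrane label.

These conidia, though, were stained as one batch before they met the cells. The dye only shows me where they are, and nobody is inferring anything from dimness. A conidium adds one to the requested total whether it sits on a cell or inside it. Ordinary counting of the existing images will answer the question.

I will apply the same detection settings throughout, count the conidia in each field, and divide by the monolayer area. Then I will average the fields within each well and compare the coatings, showing the variation among wells. I will report the result as cell-associated conidia per square millimeter after washing.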